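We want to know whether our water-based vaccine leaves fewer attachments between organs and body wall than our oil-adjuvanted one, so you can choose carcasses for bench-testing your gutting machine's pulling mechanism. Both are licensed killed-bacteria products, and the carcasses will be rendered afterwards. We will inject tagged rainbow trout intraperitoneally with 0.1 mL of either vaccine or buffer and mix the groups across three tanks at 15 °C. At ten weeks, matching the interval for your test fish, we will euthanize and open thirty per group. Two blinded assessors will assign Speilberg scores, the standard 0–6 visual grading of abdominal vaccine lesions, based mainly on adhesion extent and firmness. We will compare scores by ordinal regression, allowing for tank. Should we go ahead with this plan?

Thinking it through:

What matters to a pulling mechanism is how widely and firmly the viscera are attached, and that is largely what the Speilberg scale grades. A visual score can miss microscopic inflammation, so a low value would not prove that the water-based product causes no tissue reaction. But inflammation that forms no attachment should add little resistance to pulling, and since the carcasses will be rendered, flesh quality is irrelevant. The scale also registers adhesions between organs and some pigmentation, yet higher grades involve increasingly firm attachment to the wall, so it remains a reasonable guide for choosing carcasses.

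Timing could mislead us, because oil persists as a depot and keeps provoking a reaction, whereas an aqueous preparation clears sooner. The gap between products may therefore change over months. Ten weeks at 15 °C gives us 1,050 degree-days, ample for adhesions to form, and it matches the interval for the test fish. Whatever happens later has no bearing on the carcasses going into the machine.

We might also confuse the vaccine's effect with that of the tank or the needle. With tagged groups mixed across all three tanks, however, each treatment shares the same water and feeding conditions, and the comparison is made among individually injected tankmates. The buffer group shows how much attachment follows injection alone. Visible oil residue could occasionally hint at the treatment, but an organ anchored to the wall is a fairly plain finding, leaving two blinded assessors little room to invent a large difference.

As for numbers, if scores spread by about one grade, thirty fish per group gives a standard error for the difference of roughly a quarter of a grade. We should readily detect a one-grade shift, and a much smaller one would scarcely guide carcass selection. Ordinal regression appropriately avoids assuming equal steps between grades.

We can be fairly confident that this design answers the practical question, and we should go ahead as planned.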